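An effect that needs a second signal will be missed by any experiment that tidies that signal away. I met this twice in today's reading.

Stem cell clusters build vessel networks with or without added growth factors, probably making their own. The controls end up looking alike, yet a drug can wipe out vessels with the supplements and spare them without. Screening only the simpler medium would lose that hit.

Splicing inhibitors, meanwhile, stop human cells from assembling stress granules, probably by depleting messenger RNA in the cytoplasm. Unstressed cells have almost no granules anyway, so the inhibition shows only when a stressor is added. Each result depends on the backdrop.

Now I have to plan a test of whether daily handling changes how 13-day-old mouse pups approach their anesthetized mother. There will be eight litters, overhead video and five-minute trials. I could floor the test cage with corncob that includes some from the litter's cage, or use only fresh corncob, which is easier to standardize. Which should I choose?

The second option buys uniformity by deleting a normal cue. Handling is my drug, approach is my readout, and nest smell is the supplement or stressor that lets the readout respond. If pups don't move, I could miss an effect of handling, or mistake reduced fear for stronger attachment. Unlike the vessel screen, I needn't run both conditions, because nest odor isn't my question.

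I'll take the first option. With only clean bedding, most pups may freeze although their mother is right there, probably because the place is new. I'll use 30 cc of soiled bedding to 100 cc of clean, spread evenly and replaced after every pup. To standardize it, I'll collect from the same spot in each litter's own cage, equally long after cage changing, and check that most unhandled pilot pups arrive.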